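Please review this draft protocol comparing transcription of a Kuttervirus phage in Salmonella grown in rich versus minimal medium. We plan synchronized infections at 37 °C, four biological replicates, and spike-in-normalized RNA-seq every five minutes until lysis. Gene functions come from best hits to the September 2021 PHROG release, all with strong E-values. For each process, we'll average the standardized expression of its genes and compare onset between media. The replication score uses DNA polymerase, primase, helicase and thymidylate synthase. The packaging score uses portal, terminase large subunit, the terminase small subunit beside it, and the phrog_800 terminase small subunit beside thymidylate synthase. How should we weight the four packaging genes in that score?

An average of standardized expression tracks packaging only if every gene in it belongs to that process. Standardization already prevents abundant transcripts from dominating, and spike-ins address shifts in total RNA between media. Five-minute sampling limits resolution but does not favor any weighting. The question therefore turns on gene identity.

The portal, large terminase and adjacent small terminase form a coherent set, supported by both homology and the usual gene arrangement in tailed phages. The fourth gene is less convincing. These phages normally need only one small terminase, and there is already a candidate in the expected position. The second sits beside thymidylate synthase, in a nucleotide metabolism neighborhood. Its strong E-value establishes membership in phrog_800, but says nothing about whether that family was correctly named. Family labels are often propagated from a few annotated members, and small terminases are divergent enough to be easily misassigned.

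There is also a plausible alternative function. From recollection, Kuttervirus and its relatives carry hypermodified thymidine, made through a thymidylate synthase homolog that supplies the hydroxymethylated precursor and several further enzymes. The neighboring gene could belong to that pathway, although position alone cannot establish this. Such a role would leave thymidylate synthase reasonably placed in the replication score, since it would still supply DNA precursors.

Whatever its product does, the phrog_800 gene may well be transcribed with its neighbor, ahead of the late packaging genes. At a quarter of the score, it could produce an early rise that is mistaken for packaging onset. This would not necessarily cancel between media, because minimal medium may change the interval between replication and late transcription. A reduced weight would retain some of that bias, whereas exclusion costs little with three well-supported markers remaining.

The phrog_800 label is probably wrong, and including the gene risks distorting the onset comparison. It should receive zero weight and remain outside both scores, with one third each assigned to the portal, the large terminase and the adjacent small terminase.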